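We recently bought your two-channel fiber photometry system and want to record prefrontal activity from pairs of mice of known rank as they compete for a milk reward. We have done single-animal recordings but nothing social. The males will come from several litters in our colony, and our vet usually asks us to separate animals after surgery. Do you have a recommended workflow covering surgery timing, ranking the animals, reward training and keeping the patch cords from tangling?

Form the groups first, then operate, rank, train and record, allowing about six to seven weeks from surgery. Mix litters at weaning if you can, since unfamiliar adult males often fight. If they are already adults, use existing cagemates as pairs.

Inject virus and implant fibers at around eight weeks, doing all cagemates on the same day, and allow three to four weeks for expression. Ask your vet to approve separation only until the mice are fully awake and mobile, because days apart can unsettle ranks and provoke fights. Low-profile implants, ferrule caps and removing snag hazards help make that safe. If longer separation is required, use a perforated divider, reunite under supervision in a clean cage and wait two weeks before ranking.

From about week three, run daily tube tests between cagemates until ranks hold for four consecutive days. A 30 cm tube of about 3 cm internal diameter works, with a slot along the top to clear the implants. Recheck ranks around recording days.

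If you end up pairing singly housed strangers, tube matches alone may give too little territorial contact to settle ranks. Once they have healed, and with your vet's approval, let each pair meet once in each male's home cage for 30 to 60 supervised minutes, then tube test for at least a week. Labs differ on whether this is needed, so confirm that each pair has a consistent winner before recording.

Offer diluted sweetened condensed milk in the home cage first. Then train each mouse alone while tethered, with a tone signaling roughly 10 to 15 microliters at a port that fits one head. Give 20 to 30 trials daily at variable intervals until both mice collect within a few seconds on 80 percent of trials, usually in one to two weeks. If motivation is low, use approved food restriction to about 90 percent of baseline weight.

For tangling, hang lightweight cords from separate, counterbalanced points with minimal slack, and rehearse with dummy cords. A rotary joint relieves one animal's twisting but won't stop two cords from braiding, so supervise sessions, keep them to 15 to 20 minutes and untwist between trials. If tangling persists, record one mouse at a time.

Use one channel per mouse, with an isosbestic reference if available, and synchronize cues and video by TTL. Include solo trials to help distinguish competition signals from reward responses.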